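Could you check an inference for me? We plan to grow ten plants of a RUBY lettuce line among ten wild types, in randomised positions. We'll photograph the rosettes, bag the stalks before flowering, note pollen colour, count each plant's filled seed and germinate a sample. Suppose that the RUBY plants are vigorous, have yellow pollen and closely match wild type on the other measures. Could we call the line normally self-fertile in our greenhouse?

Your mention of vigour and pollen made me pause, because outward health can survive the loss of a more demanding function. Deep red lettuce with RUBY under the native ubiquitin promoter can show both and still give only about 0–50 selfed seeds, apparently because it is male sterile.

To be fooled in that way, though, you have to let appearance stand in for the outcome, and you will be measuring the outcome itself. The bags exclude outside pollen, so the filled seed comes from selfing, and germination shows that it is alive. A male-sterile line could not match wild type on those terms.

So yes, that result would support your conclusion. Report the seed counts and germination, and propagate the line by ordinary selfing.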